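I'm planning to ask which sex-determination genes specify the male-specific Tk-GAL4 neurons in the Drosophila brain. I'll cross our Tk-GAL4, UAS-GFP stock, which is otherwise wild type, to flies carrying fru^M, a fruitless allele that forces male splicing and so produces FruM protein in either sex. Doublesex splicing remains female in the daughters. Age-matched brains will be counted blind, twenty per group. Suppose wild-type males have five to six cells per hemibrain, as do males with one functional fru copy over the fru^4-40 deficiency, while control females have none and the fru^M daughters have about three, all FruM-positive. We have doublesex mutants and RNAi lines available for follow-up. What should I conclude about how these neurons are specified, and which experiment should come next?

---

Your count of three invites the reading that fruitless specifies half the cluster and doublesex supplies the rest. To be counted, though, a neuron has to be born, survive, activate Tk-GAL4 and make enough GFP to be seen. The daughters could fall short at any of those steps, and they differ from males in more than doublesex.

Counting error is unlikely to halve the number across twenty blinded brains. Having only one FruM-producing copy looks more promising, but your deficiency males also have one and make the full set, so copy number alone fails as an explanation.

Those males are an imperfect match, however. They have a natural allele over a deficiency, whereas the daughters have an engineered allele over a wild-type one from your stock. The engineered allele might produce less FruM in these cells. The intact homologue, which still makes female-spliced transcripts, might also reduce its output, since paired alleles can influence each other's expression in flies. Both are possibilities that your control leaves open. Finding FruM in all three visible cells doesn't help, because cells with too little could be precisely the ones missing.

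Detection could differ too. If the driver or reporter is X-linked, a dosage-compensated male can express roughly twice as much as a heterozygous daughter, whose dimmer cells would then go uncounted. You haven't given the insertion sites, so I can't dismiss that risk.

I would conclude with confidence that FruM is sufficient to produce at least some of these labelled neurons despite female doublesex splicing. The shortfall does not yet show a role for doublesex.

Next, count fru^M/fru^4-40 females against males of that same fru genotype, with fru^M/+ siblings alongside. If either transgene is X-linked, make it homozygous in the females. I lean modestly towards the gap closing. Five to six cells in both sexes would mean that male doublesex is unnecessary for the full number, while about three in both would implicate the engineered allele. Bring out the doublesex lines only if the matched females still trail their brothers.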